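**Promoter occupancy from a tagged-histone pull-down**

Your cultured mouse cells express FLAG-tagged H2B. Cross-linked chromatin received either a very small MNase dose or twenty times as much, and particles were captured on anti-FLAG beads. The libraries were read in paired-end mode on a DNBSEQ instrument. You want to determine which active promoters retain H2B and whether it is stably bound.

The usual workflow compares mononucleosome coverage between doses, which overlooks particles that the small dose has already cut into shorter pieces. Pooling all lengths also fails, as intact nucleosomes overwhelm those pieces. Changing the capture reagent or sequencer alters neither problem.

**Remedy.** Make sure cleanup and software preserved short inserts. Divide each library into under-140 bp and 140–200 bp classes, and give each its own counts-per-million scale. Search the small dose's short class for sites with five or more fragments. Keep sites lacking an ordinary nucleosome or showing at least a fourfold excess over that dose's longer class.

Two doses this far apart are sufficient. With short-class values, calculate log2[(high + p)/(low + p)] / log2(20), where p is the median of sample medians. After GC correction, strongly negative values mark fragile particles.

**If few sites appear.** A mappable genome of 2 billion bp needs over 15 million short low-dose fragments, and absent calls do not establish vacancy. Evidence outside flies and yeast is thin, so check that short peaks occupy promoter troughs only at the small dose.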